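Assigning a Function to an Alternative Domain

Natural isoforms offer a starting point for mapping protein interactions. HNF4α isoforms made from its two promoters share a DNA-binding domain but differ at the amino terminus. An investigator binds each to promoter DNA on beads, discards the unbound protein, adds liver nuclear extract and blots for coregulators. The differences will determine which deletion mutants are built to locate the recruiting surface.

A faint band justifies mutagenesis only after overloading has been excluded. More factor sometimes captures less coactivator, despite spare DNA and removal of unbound protein. Isoforms that bind DNA alike may need several-fold different inputs, so equal loading can mimic a missing interaction surface.

First carry a twofold series of each protein, plus a factor-free control, through the finished protocol. Measure a known shared coactivator, and use each protein's lowest dose giving nearly full recovery above background. Map only differences that survive at adjacent doses. Since the effect's generality is unknown, titrate every mutant too.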